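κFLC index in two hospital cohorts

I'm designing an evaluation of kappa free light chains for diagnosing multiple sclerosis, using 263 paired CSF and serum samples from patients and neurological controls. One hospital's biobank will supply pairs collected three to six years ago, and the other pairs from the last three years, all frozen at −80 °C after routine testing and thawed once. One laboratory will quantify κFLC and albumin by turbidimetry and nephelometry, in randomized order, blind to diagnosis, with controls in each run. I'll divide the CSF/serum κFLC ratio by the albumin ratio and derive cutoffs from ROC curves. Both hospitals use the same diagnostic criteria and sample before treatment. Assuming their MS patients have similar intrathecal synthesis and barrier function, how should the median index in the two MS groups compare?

The main difference between the cohorts is time in the freezer, so the question is whether a few extra years could alter measured κFLC. Free light chains and albumin are robust proteins at −80 °C, where proteolysis and aggregation are extremely slow, and both sets undergo just one thaw. Each CSF sample is also stored for as long as its paired serum, so any proportional loss common to both cancels in the ratio. To shift the index, storage would have to affect one fluid selectively and substantially, which is unlikely under these conditions. A drift of a few percent would be lost among MS indices that span more than tenfold between patients.

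Measurement in one laboratory, in randomized order, prevents assay differences from tracking the hospital, and the diagnostic criteria and treatment status match.

The two MS groups should therefore have similar median indices, differing only by sampling variation, with both typically in the tens against low single figures in non-inflammatory controls. You can reasonably pool them for the ROC analysis.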